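A bulky label can't reach a cysteine inside the ribosome's exit tunnel, so weak labelling is read as a compact, buried protein chain. Yet each construct has its own labelling ceiling, possibly from shielding outside the tunnel, and an extended chain can label less than a compact one. My note: when a second quantity feeds a readout, it can decide the ranking.

Now for the coeliac project.

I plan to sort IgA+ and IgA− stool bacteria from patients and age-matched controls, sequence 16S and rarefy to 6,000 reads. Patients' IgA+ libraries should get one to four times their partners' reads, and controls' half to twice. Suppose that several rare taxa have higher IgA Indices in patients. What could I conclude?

My groups also differ in a second quantity, and anything that feeds a score can pass for biology. For construct read patient group, and for labelling ceiling read the ratio of raw depths. Rare variants might drop out of the shallower IgA− libraries, inventing extra targeting in patients, though mechanism and direction are unsettled.

I couldn't yet claim targeting, because depth imbalance can influence the index despite rarefaction. With no ceiling to divide by, I must estimate its effect. I'll save log2(IgA+ reads / IgA− reads) before rarefying, test it by PERMANOVA, and include it in each taxon's model with group, batch, age and sex. I'll report adjusted and unadjusted effects, and check whether hits persist where the groups' ratios overlap.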